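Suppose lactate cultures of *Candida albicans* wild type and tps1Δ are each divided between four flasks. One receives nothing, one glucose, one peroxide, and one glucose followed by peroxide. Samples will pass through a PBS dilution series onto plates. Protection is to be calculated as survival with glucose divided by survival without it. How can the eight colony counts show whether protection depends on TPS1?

Every counted cell has survived two events, its treatment and its dilution. The second matters here because lactate-grown tps1Δ loses viability in PBS.

Let N be the number of viable cells before challenge, S the fraction surviving peroxide, and d the fraction surviving dilution. After allowing for volumes, the unstressed count is N × d(unstressed), and the stressed count is N × S × d(stressed). Dividing gives:

Measured survival = S × R, where R = d(stressed) / d(unstressed).

N cancels, but handling disappears only if R is 1, which is not established. Dividing again to obtain protection gives:

Measured protection = true protection × R(with glucose) / R(without glucose).

Thus, if glucose changes R, protection is distorted. Replication cannot remove a bias shared by all replicates, and the eight counts cannot separate S from R. The remedy is to find a diluent in which d stays near 1 for every flask, which requires no knowledge of why PBS is harmful.

1. Dilute a sample from each flask equally into the candidate diluent and fresh growth medium.
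2. Hold both for 20 minutes, plate, and divide the diluent count by the medium count.
3. Compare the mutant's ratio with the wild type's for each treatment, because division in medium can lower the ratio without any death in the diluent.
4. Accept the diluent if the ratios are near 1 and the mutant's are no worse throughout. Otherwise, try 1 M sorbitol first and repeat these steps, since full recovery in it is not assured.

For this mutant, sorbitol is workable in combination with matched prototrophs and lower peroxide doses. Use all three, as their separate contributions are unknown, and keep the dose constant with and without glucose within each strain. Decide whether TPS1 is required only from protection measured in a diluent that passes.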